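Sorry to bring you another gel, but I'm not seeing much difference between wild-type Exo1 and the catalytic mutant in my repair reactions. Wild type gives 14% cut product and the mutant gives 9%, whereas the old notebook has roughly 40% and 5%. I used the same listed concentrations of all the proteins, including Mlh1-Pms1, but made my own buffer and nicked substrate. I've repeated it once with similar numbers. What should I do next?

I'd check the substrate first, because extra nicks or unnicked circles could lower real repair, while damaged DNA or leftover homoduplex could raise the background. Run it on an ethidium gel to confirm complete nicking and on an alkaline gel to look for extra breaks. Also digest it without repair proteins. If that gives nearly 9%, most of your mutant signal is substrate background.

Buffer is the next suspect, particularly total salt (including protein storage buffers), magnesium, any manganese and ATP. Borrow proven substrate and buffer and test all four combinations of old and new with both Exo1 proteins. Include a no-Exo1 reaction, since Mlh1-Pms1 can support some repair without it. If you score an extra T with PstI, also run the mutant reaction without polymerase as background, because PstI can break unrepaired DNA that Mlh1-Pms1 has nicked near the mismatch.

If wild type stays low even with the old reagents, thaw fresh Exo1, check its nuclease activity and titrate it over a fourfold range.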